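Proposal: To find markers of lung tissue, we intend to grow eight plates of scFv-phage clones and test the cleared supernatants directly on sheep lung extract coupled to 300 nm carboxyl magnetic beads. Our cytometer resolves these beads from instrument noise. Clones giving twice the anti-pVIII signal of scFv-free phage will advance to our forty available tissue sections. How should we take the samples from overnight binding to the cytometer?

Review: Readers may doubt that such small beads can be counted reliably, but the instrument is stated to resolve them.

The harder issue is that one pass mark must serve hundreds of preparations whose strength nobody will measure. A fixed pass mark is fair only if the blank stays constant. Where the label also reveals material that has simply adhered, each sample has its own blank, which climbs with the amount supplied.

Phage output will vary from well to well, and anti-pVIII labels adherent phage whether or not their scFv has found a target. The conventional sequence of binding, washing and staining would therefore favour the richest cultures, and scarce sections could be spent on false hits. Pelleting the beads first and omitting all washes is no escape, as background and scatter can then rise between 10^9 and 10^10/mL.

The useful finding for this system is that background can stay low across titres if free phage remain during primary staining. They probably capture spare antibody and carry it off in the later wash, yet they leave enough signal to pick out binders.

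Please specify that anti-pVIII goes in at 1 µg/mL with no preceding spin, wash or buffer change. After an hour's shaking at room temperature, pellet the beads, wash once in PBS and apply secondary at about 4 µg/mL. Support for this order is limited and concerns background rather than sensitivity, so pilot it against washing first, using scFv-free phage from 10^8 to 10^10/mL and, if possible, a known binder to reveal any dimming.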